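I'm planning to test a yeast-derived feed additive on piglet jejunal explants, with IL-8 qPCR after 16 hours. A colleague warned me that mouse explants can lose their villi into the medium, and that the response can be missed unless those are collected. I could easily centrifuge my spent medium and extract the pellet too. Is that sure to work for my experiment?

No, but it is cheap enough to be worth doing. In mouse ileum given poly-γ-glutamic acid for 18 hours, IFN-β mRNA climbs in shed villi while the remaining tissue looks unresponsive. Your species, region, stimulus and transcript could divide the response differently.

Start by pooling medium with gentle cold PBS rinses and spinning at 500 × g for 5 minutes at 4 °C, checking microscopically whether villi pellet. Lyse pellet and tissue promptly and separately. Compare each with untreated controls at about 4 and 16 hours, and keep both unless tissue alone shows the response equally well.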